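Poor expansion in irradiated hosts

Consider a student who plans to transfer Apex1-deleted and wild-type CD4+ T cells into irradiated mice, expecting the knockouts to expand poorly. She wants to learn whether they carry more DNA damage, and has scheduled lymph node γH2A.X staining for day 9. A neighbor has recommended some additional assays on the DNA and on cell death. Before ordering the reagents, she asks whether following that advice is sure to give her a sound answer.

Yes. Measuring abasic sites and apoptosis directly works whatever is driving the γH2A.X signal. The stain alone falls short because healthy proliferating CD4+ cells are strongly positive, while Apex1-deleted cells in lymph nodes show less signal even as lesions accumulate and more cells die.

She should label congenically marked cells with a division dye and co-transfer 1 million of each genotype into hosts given 5 Gy. On day 5, she measures cleaved caspase-3 and annexin V, and sorts each genotype into 0, 1–2 and more than 2 divisions. She then quantifies abasic sites in each fraction with an aldehyde-reactive probe. Dividing knockouts can reach a few thousand sites per million base pairs, while wild-type levels are barely detectable.

The direction of the γH2A.X difference is less consistent between laboratories, so she should determine it herself. On days 5 and 9, she compares live cells overall and matched for division and DNA content, including naive and activated wild-type controls.

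Her conclusion about damage should rest on the lesion counts, compared between genotypes within each host.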